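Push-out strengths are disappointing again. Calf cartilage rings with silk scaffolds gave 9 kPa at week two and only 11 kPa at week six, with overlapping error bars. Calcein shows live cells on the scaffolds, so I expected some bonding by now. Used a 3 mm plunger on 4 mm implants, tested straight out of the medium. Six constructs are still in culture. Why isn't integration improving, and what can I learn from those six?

Most likely the cells haven't built a collagen bridge across the interface, so 9 to 11 kPa is mainly press-fit friction. Calcein only shows that they're alive. I'd consider these causes in order.

- Matrix production may be weak. Use fresh ascorbate-2-phosphate at 50 µg/mL and try 10 ng/mL TGF-β3.

- A gap or dead cartilage rim may prevent bridging. Cut wet with new punches and oversize implants by 5 to 10%.

- The plunger may be crushing or piercing soft silk before the interface fails. Your clearance is reasonable, but if silk remains on the wall, try 3.5 mm, centered over a 4.5 mm support hole. Testing straight from medium is fine.

Six constructs are too few for a treatment comparison, so use them for diagnosis. Push out three while filming, alongside freshly assembled cell-free blanks, and divide peak force by the wall area. Matching values would indicate friction alone.

Bisect the other three, using one half for live/dead and the other for safranin O and picrosirius red. Include blank silk, which also takes up dyes. Cells without matrix point to the medium, a gap or dead rim to preparation, and continuous collagen to the test. If cells are scarce at the junction, preseed the next scaffolds and allow eight weeks.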